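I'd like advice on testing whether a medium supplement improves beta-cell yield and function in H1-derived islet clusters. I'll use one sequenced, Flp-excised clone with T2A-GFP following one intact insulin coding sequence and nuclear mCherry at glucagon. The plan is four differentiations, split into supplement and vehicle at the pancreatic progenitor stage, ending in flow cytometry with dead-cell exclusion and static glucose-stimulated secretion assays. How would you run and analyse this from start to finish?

The reporters deserve a first look, because T2A leaves roughly 18 residues on the tagged insulin A chain, which could affect folding or immunoassay recognition. However, the other allele remains native, the cassette is excised, and both arms share the edit. A baseline defect would mislead only if it abolished the response or interacted with the supplement. That is unlikely if vehicle clusters secrete comparably to parental H1, which one comparison can check.

Insulin carryover is potentially larger. Twenty clusters of 1,000 cells, with 30% beta cells holding roughly 5 pg each, contain about 30 ng. Releasing 1–2% gives 0.3–0.6 ng, whereas one microlitre of insulin-supplemented medium can contain several nanograms. Measuring human C-peptide avoids this, with roughly 100–200 pM expected in 0.5 mL. Glucose will not run out, since these cells consume at most tens of nanomoles hourly against 1,400 supplied at 2.8 mM.

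The plan is sound. Check PDX1 and NKX6.1 at the progenitor stage, then split each differentiation into equally seeded supplement and vehicle wells. At harvest, count viable cells from a known culture fraction and gate live singlets using parental and single-colour controls. Report GFP-positive, mCherry-negative cells both as a percentage and per input progenitor, keeping double positives separate. Confirm identity by C-peptide and NKX6.1 staining.

For secretion, wash size-matched clusters, preincubate for one to two hours in 2.8 mM glucose, then collect equal 30–60 minute incubations in 2.8 mM glucose, 16.7 mM glucose and 30 mM KCl. Report basal and stimulated C-peptide per beta cell, fractional release and stimulation index. Analyse the four paired log ratios with confidence intervals. More beta cells per progenitor indicates better yield, while greater glucose-stimulated release per beta cell without basal leakage indicates better function in this clone.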